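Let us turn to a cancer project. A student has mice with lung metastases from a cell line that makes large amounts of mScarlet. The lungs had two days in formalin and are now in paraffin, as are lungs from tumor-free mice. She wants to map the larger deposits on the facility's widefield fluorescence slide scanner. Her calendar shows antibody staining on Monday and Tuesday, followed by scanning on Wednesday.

She might have her map by Monday lunchtime. Her schedule assumes that embedding extinguishes mScarlet, but a heavily loaded cell can lose much of its brightness and still stand out. The heated retrieval step in her protocol could wipe out what is left.

So what should she do first? She warms a tumor slide and a tumor-free slide to about 60°C until the wax melts. Then come five baths of three minutes apiece: xylene, xylene again, 95% ethanol, 75% ethanol and water. She mounts straight into aqueous DAPI antifade, focuses on nuclei and scans the red channel just below saturation, with one exposure for both slides. Real deposits have cellular outlines and clearly outshine the control. Specks that also appear in green are probably autofluorescence.

Now, the evidence for this is qualitative, and survival varies among laboratories, reporters and tissues. She should verify it by immunostaining the next section from a lung known to contain tumor. She will also need antibodies if the scan is blank or doubtful, or if she wants to count faint single cells.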